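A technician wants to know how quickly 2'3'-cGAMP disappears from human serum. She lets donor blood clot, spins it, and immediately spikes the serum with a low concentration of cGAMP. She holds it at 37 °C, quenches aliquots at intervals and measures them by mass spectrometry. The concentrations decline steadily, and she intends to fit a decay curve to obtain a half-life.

Decay requires active enzyme. Charcoal-stripped FBS can lack cGAMP-hydrolyzing activity, leaving little decline to fit, but this serum came straight from clotted blood and retains its ENPP1. The usual derivation therefore holds.

Well below enzyme saturation, hydrolysis is proportional to concentration, so dC/dt = −kC. Integrating gives ln(C/C0) = −kt, where C0 is the starting concentration. She should plot ln(C/C0) against time, check that it is straight, and take k as the negative of the slope. Setting C to half of C0 gives a half-life of 0.693/k for this serum.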